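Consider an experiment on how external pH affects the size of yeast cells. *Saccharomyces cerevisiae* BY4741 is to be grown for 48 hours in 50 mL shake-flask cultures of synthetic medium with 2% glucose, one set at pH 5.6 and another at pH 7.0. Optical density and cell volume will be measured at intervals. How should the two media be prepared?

Setting the starting pH is insufficient, because yeast drives ordinary ammonium sulfate medium to about pH 3.5 within two days. The obvious corrections cost growth. Even 35 mM citrate-phosphate causes a long lag at pH 7, and unbuffered medium with urea as its nitrogen source also lags badly.

The solution is to divide the nitrogen between both sources and buffer lightly. For each liter, combine 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, the drop-out supplement and 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate. Then add one-tenth-strength citrate-phosphate from 1 M stocks. For pH 5.6, this takes 11.6 mL Na₂HPO₄ and 4.2 mL citric acid, and for pH 7.0 it takes 16.5 mL and 1.8 mL. Adjust the pH with either stock and sterilize by filtration, since heat decomposes urea.

Growth is normal in these media. Over two days, the acidic culture loses one or two tenths of a pH unit and the neutral culture up to half a unit. Use this formulation for both sets, and report each cell volume with the pH at harvest.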